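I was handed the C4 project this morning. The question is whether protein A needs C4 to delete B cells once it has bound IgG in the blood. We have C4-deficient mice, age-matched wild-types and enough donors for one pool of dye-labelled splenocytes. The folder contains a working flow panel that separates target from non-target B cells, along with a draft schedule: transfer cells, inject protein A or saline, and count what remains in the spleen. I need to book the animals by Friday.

What would weaker deletion actually tell me? Each mouse supplies its own half of the complex, and a lifetime without C4 may have changed its antibodies. Poor complexes could account for the entire difference. Matching total IgG won't protect me, since subclasses range from ineffective to fully effective.

So I need to give both strains the same IgG. I'll book genotype by protein A or saline, with and without supplement, keeping the four supplemented groups if mice run short.

After a pre-bleed for total IgG and subclasses, supplemented mice, saline controls included, get 1 mg of one polyclonal human IgG batch intraperitoneally. I won't use monoclonals, which risk fatal reactions on challenge. Cells follow 24 hours later, and protein A four hours after that. At 72 hours I'll harvest and confirm serum IgG.

Within each genotype and IgG condition, I'll calculate 1 − (treated target recovery / mean saline recovery), then put a confidence interval on the gap. If it persists, a direct role looks likelier. If it closes, I'll write "not required under these conditions", since extra IgG could hide a modest contribution.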